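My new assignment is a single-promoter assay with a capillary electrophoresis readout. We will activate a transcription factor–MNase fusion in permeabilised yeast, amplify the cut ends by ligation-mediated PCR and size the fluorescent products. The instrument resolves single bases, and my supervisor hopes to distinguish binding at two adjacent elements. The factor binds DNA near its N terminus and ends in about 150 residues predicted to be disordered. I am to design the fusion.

With such a precise instrument, I am tempted to make the tether as short as possible. Yet the capillary only reports where the enzyme went. At the C terminus, MNase would already be swinging on 150 flexible residues, so removing another 25 should do little. If part of that region actually folds and holds the end away from DNA, I could lose the signal instead.

I will retain the usual linker of roughly 33 residues, counting its triple FLAG, and make a second fusion at the N terminus, near the binding domain. Changing ends is the more promising way to alter the pattern, although it does not guarantee a narrower one.

Both strains must show calcium-dependent cleavage before I trust a trace. I will then collect samples over 10–60 seconds, with free nuclear MNase as the background control. Since one bound factor can produce several peaks, I will assign them using an isolated site and mutations of each element.

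These linker expectations rest on few factors. If I try a shorter tether, it runs beside the long one.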